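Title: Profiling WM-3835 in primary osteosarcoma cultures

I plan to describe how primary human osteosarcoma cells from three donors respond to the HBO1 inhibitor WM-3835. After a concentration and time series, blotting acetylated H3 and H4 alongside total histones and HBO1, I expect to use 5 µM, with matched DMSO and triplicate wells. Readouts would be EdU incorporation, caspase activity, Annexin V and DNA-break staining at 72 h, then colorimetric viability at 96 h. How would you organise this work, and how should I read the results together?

Your DMSO control matches the solvent, but by 72 hours it may contain more cells than the treated wells. A twofold difference would hide a doubling of caspase activity per cell, so normalise to cell number or protein. Seed sparsely enough that controls stay subconfluent through 96 hours, and collect floating cells for the death assays, since washing preferentially removes dying cells.

At 5 µM, WM-3835 could also affect related acetyltransferases or cause unrelated toxicity. That would matter for claiming that HBO1 mediates the response, but your aim is to describe the compound's effects, and those stand either way. Your titration will show whether responses track acetylation loss or appear only at much higher doses.

I would proceed as planned, running the titration first, including H3K14ac relative to total H3, and then comparing each donor with its own DMSO control. Expect acetylation to fall without HBO1 protein necessarily changing. Lower EdU and viability with unchanged death markers indicate cytostasis. If caspase activity, Annexin V and DNA-break staining rise together, apoptosis contributes too. Lower viability alone cannot distinguish these. Report the results as responses to WM-3835 accompanied by whatever acetylation change you measure.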